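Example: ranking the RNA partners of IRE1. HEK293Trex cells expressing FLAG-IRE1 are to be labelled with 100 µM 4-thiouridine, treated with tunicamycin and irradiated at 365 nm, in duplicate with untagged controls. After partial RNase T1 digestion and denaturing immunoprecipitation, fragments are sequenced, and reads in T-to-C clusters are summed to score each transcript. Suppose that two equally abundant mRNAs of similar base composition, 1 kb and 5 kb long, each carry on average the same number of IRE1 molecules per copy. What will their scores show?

In this method, 365 nm light crosslinks 4-thiouridine to protein in direct contact with it. RNase T1 cuts the RNA into short pieces, and denaturing immunoprecipitation retains those covalently attached to IRE1. Each crosslinked IRE1 molecule therefore contributes about one fragment, identified by its T-to-C change, whatever the length of the original transcript.

It may seem that the 5 kb mRNA should score higher because it contains roughly five times as many uridines. That would require it to carry more IRE1, since uridines that IRE1 does not touch cannot crosslink to it. Here, abundance and IRE1 molecules per copy are both equal, and similar base composition makes crosslinking and digestion broadly comparable. Background fragments may scale with length, but denaturing washes, the T-to-C requirement and the untagged controls keep their contribution small.

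The two mRNAs will have roughly equal scores, allowing for sampling noise and local sequence effects. The summed reads correctly reflect their equal association with IRE1, and dividing by length would wrongly rank the longer one about fivefold lower.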